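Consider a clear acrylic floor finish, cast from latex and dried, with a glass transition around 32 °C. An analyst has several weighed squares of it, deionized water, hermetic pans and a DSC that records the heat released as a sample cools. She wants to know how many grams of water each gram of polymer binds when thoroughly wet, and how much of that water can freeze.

Start with a mass balance. A pan containing dry polymer mass m holds water W = F + B + N, comprising free, freezing bound and nonfreezing water.

On cooling, F releases heat Q₁ near −20 °C, B releases Q₂ around −40 to −50 °C, and N gives no peak. With a stated crystallization enthalpy ΔH, F = Q₁/ΔH and B = Q₂/ΔH. Total bound water per gram is therefore (W − F)/m, and nonfreezing water is (W − F − B)/m.

These equations describe only where the water is during the scan. Any that has yet to enter the polymer freezes outside it and counts toward F. Adding water to a dry square in the pan can thus shrink W − F by up to about half and leave Q₂ undetectable, even after thermal cycling.

It follows that hydration must precede loading. Immerse the squares in excess water for about seven days, checking for a plateau by daily weighing, since formulations differ. Then seal one, take W as wet minus dry mass, and heat, cool and heat between −60 and 60 °C at 5 °C/min. Apply the equations to the next cooling scan.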